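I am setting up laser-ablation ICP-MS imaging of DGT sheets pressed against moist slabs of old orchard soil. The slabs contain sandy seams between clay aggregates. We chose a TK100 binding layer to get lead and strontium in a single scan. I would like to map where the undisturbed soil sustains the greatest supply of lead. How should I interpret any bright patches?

Bright patches could be made by the sheet itself. TK100 trades protons for cations and can apparently strip Pb from adjacent soil, raising uptake roughly three to ten times. Poorly buffered seams may brighten most, so rescaling the image will not help.

Map Pb with a Chelex sheet on a matching face under identical conditions, and judge native supply from that image. Reserve TK100 for Sr and isotope ratios. The acid explanation is still an inference, so check it by comparing pH beneath the sheet with pH in uncovered soil.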